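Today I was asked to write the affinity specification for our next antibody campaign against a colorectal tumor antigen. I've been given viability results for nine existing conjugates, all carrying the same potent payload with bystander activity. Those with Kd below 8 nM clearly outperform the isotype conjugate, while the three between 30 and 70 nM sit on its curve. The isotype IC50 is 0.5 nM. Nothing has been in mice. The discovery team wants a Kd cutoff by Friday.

Before I draw a line at 8 nM, I need to know whether this assay could have detected the weaker binders. Occupancy at the isotype's IC50 is roughly C/(C + Kd), so a 30 nM antibody reaches 0.5/30.5, under 2%. The cells die nonspecifically before it engages. A cutoff would build that blind spot into the whole campaign, excluding antibodies that might penetrate tumors better and circulate longer.

For Friday, I'll specify internalization, good conjugate quality and specific binding after conjugation, titrated well above Kd. I'll also request varied affinities and epitopes.

Any affinity preference must come from animals. I'll propose comparing our qualifying tight, intermediate and weaker conjugates against isotype at equal molar doses and drug loading. We'll cut doses threefold until they separate and watch regrowth for six to seven weeks. Tumor IgG staining at 24 to 72 hours and at least three weeks of blood sampling will test my explanation.

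I won't prescribe moderate affinity either, because the evidence is too thin. Lasting low-dose control and tolerability will guide us.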